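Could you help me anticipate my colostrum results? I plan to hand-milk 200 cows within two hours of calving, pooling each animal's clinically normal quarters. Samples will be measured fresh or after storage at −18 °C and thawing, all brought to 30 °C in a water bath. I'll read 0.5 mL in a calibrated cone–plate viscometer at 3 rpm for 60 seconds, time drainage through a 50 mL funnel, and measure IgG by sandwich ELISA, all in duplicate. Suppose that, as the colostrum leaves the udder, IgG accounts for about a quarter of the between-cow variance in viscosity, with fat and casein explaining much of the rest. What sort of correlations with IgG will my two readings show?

A cone–plate viscometer measures resistance to flow at a defined shear rate and temperature. Funnel drainage reflects the same property less cleanly, because it also depends on density, changing shear, cooling and judging the endpoint. Both respond to fat and casein as well as IgG. If IgG explains a quarter of the variance in viscosity, the underlying correlation is the square root of 0.25, or 0.5, and measurement error will pull it down slightly.

Freezing can disrupt fat globules and aggregate some protein, so could including thawed samples weaken it much further? The changes would have to rival the differences between cows, and first-milking colostrum ranges from milky to syrupy, spanning severalfold in viscosity. One freeze followed by rewarming to 30 °C should be modest beside that. Even if storage added 10% to the total variance, the correlation would only fall from 0.50 to about 0.48.

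Expect moderate positive correlations for both readings, roughly 0.45 to 0.5 for the viscometer and probably a little lower, around 0.4, for drainage time. With 200 cows, each will have a 95% confidence interval of roughly ±0.11, so both should be clearly above zero, although the gap between them may not be convincing. Thicker, slower-draining colostrum will contain more IgG on average, but samples with the same reading will differ widely, making either method only a rough guide to an individual cow's IgG concentration.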